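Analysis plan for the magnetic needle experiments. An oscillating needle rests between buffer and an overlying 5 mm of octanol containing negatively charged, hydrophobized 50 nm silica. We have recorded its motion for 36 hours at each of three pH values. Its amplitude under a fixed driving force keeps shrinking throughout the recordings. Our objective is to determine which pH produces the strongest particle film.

No ranking will be made until settling has been assessed. Water entering octanol can aggregate particles and drop them onto an interface that repels them, where they hinder the needle as a film would. Presaturated oil will not serve as a control, since it may bring that aggregation forward.

Dispersions will stand for 36 hours in dry, partly wet and saturated octanol, and in dry octanol over each buffer, at 5 mm depth in vessels of the channel's material. We will record haze and supernatant concentration. Mass concentration lost, Δc, will be converted to monolayers by N ≈ ΔcH/(0.6ρd), where H is oil depth, ρ particle density and d diameter. If water promotes settling, only dry-start data preceding appreciable deposition will be compared. Cutoffs will come from these samples, because support for the mechanism is indirect.

Adsorption will be assessed by pendant drop tension against particle-free blanks at each pH, with a decrease counting as support once impurities are excluded. Conditions showing haze, unchanged tension and no plateau will be left unranked and reported as probable sedimentation, without excluding sparse adsorption.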